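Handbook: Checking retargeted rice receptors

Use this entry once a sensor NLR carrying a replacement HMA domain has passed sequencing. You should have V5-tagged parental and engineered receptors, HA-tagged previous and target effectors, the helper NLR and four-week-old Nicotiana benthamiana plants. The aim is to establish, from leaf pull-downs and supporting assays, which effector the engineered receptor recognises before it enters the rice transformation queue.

1. **Clone an HMA-deleted receptor first, joining the adjacent domains.** The previous effector can co-precipitate through the remaining receptor, disguising a successful switch. Evidence covers only two receptors, so check every scaffold.
2. Equalise effector inputs in a pilot, diluting Agrobacterium as needed. Unequal levels distort comparisons, although dilution cannot replace step 1.
3. Pull down parental, engineered and deleted receptors with each effector in one session, so that lanes are comparable.
4. Include a stable control protein proven not to bind in vitro, because interface mutants may still bind.
5. Run calorimetry on the purified replacement domain, because pull-downs cannot establish direct binding.
6. **Decide specificity by cell death with the helper.** Association need not cause activation. Omit effector and helper in turn to confirm that both are required, and try another helper allele if the receptor is autoactive.
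7. Combine the results. Log a gained band with binding and death as engineered recognition. Log a band that survives deletion, without binding or death, as unproductive association outside the domain.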